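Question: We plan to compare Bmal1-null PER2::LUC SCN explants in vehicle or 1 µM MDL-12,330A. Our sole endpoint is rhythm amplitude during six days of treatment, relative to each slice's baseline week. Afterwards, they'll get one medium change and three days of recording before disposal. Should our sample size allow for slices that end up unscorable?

Best answer: A brief recording after withdrawal can misrepresent a coupling-dependent network, which may stay quiet when normal tissue would restart. With this inhibitor, Bmal1-null slices usually need a second washout before cycling again, although wild types don't. The reason is unknown.

Your slices may well be arrhythmic for those last three days. But that could only distort a measure of recovery, and your endpoint is complete before the medium changes.

Calculate the sample size as usual, from the expected difference and variability in amplitude ratios, with your normal allowance for culture losses. Keep the schedule, and analyse the baseline and treatment windows.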